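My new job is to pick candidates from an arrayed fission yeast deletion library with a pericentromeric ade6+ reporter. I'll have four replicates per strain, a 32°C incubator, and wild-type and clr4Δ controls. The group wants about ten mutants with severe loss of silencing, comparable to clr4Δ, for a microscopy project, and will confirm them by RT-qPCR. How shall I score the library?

I would normally use colony colour, which means judging a process through a downstream trait. Such traits can mislead when unrelated small effects get mixed with mild true ones. That is probably why pink colonies make a poor list, and why a search including partial defects should take the two strongest of four growth classes on adenine-free medium, ignoring colour.

But that advantage lies among the intermediates, and we aren't collecting any. For strong defects, the available evidence has colour and growth performing about equally well.

Colour will do, then. I'll pin onto 10 mg/L adenine, wait until wild type is clearly red, and pick strains that are as white as clr4Δ across their replicates. Those will go straight to the planned RT-qPCR.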